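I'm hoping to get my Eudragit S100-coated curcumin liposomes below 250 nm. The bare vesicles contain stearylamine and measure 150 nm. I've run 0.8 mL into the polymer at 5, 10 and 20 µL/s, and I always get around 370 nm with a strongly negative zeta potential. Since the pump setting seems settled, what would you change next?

Revisit the pump setting, because even your shortest addition lasts 40 seconds (volume divided by rate). Vesicles coated early probably attach to incoming positive ones at all three settings.

Your priority is a replicated comparison of 10 µL/s, 250 µL/s and one fast squirt. For each, deliver 5 mM lipid into the same volume of 2.5 mg/mL S100 in pH 8, 100 mM phosphate. Keep it on ice at 1000 rpm for half an hour.

Measure size, polydispersity and zeta potential before and after coating, and favor the condition that repeatably increases the first two least. Your negative zeta shows that polymer adsorbed, but aggregates would read negative too. Call rate irrelevant only if the squirt is no better.

For stubborn aggregation, stir faster, dilute the vesicles or increase their charge. Try less polymer as well as more, since the best level varies between systems. Confirm the result by electron microscopy. The optimal speed is unknown, so only these batches can tell you whether 250 nm is reachable.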